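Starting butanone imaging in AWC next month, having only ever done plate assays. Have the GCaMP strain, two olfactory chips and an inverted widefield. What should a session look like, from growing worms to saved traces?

Build the session around odor removal, since AWC dims in butanone and brightens when it goes away. Only AWC-ON responds reliably at low concentrations, and its side is random. A str-2 driver picks it out, but if your strain labels both cells, you'll need a marker or a test pulse on each side.

- The day before, pick about 30 fluorescent L4s from unstarved plates grown at 20°C.
- That morning, make 1:10,000 butanone in filtered, degassed S basal without cholesterol, and keep it in capped glass. Use the same buffer batch for every stream, and try weaker dilutions once this works.
- Allow an hour to prime the chip, clear bubbles and check switching with fluorescein. Keep the second chip ready for clogs.
- Hold worms on a food-free plate first, since AWC straight from food may not respond after a brief odor pulse. This varies between labs and may differ for butanone, so pilot 0, 15, 30, 60 and 120 minutes in separate worms. Use the shortest reliable interval for everyone, counting time in the chip.
- Load each worm with its nose just in the stream and let it settle for five minutes. If movement spoils focus, use 1 mM tetramisole for all groups.
- Image at 40x and 10 frames per second, with exposures of 50 to 100 ms, 2x2 binning and the dimmest usable light. Start illumination about a minute early so light responses subside.
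- Record 10 seconds of buffer, 30 of odor and 60 of buffer. For a stronger removal response, give five minutes of odor and record only around the switch.
- Aim for 10 to 15 worms per condition across at least two days, plus a few buffer-to-buffer controls.
- Save raw TIFFs with valve times, time off food, strain and settings. Track the soma, subtract background, and export ΔF/F, using the few seconds before the switch you're analyzing as baseline.
- Flush the chip and tubing with water so salt cannot block them.

Expect a peak within several seconds of removal. If traces are flat, check time off food and flow at the nose, then cell identity, then odor freshness. Loading is the hardest part, so spend an afternoon practicing on spare adults this month.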